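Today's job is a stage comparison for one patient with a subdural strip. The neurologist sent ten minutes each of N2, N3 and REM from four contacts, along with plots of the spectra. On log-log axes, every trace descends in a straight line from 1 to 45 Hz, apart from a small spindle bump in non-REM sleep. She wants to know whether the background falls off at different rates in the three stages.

With intracranial sleep data, I first ask whether a slope difference could really be a moving bend. When a spectrum flattens at low frequencies, lowering that knee steepens the fitted line while the exponent above it stays put. Knee frequency is then the outcome to compare.

Her traces, however, are straight across the whole band in all three stages. There is no bend in range to move, so an ordinary slope measures what she is asking about.

I will split the recordings into one-minute blocks and compute Welch spectra with 15-second windows. For each, I will fit log10 P(f) = b − χ·log10(f) over 1–45 Hz, modelling the spindle bump as a separate peak, and give the residuals my usual glance. Then I will average the exponent χ over the four contacts and plot the block values by stage.

A larger χ will mean a faster falloff. I will send her the stage means and their spread, noting that they describe this strip in this one patient.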